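When does a signal stop tracking what it is meant to measure?

Fluorescein in porous silica normally indicates how many particles are present. A coating of the polymer PEG-PEI dims it sharply, perhaps by acidifying its surroundings. Analysts therefore dissolve the particles in alkali and read the freed dye against matched standards.

The enzyme ACAT is assayed by the cholesterol esters that cells make. An inhibitor lets cholesterol collect nearby, so output after washout overstates the enzyme's recovery. Biochemists therefore extract the enzyme and supply a fixed excess of cholesterol.

Each treatment disturbs the assay itself, and each remedy puts the disturbed step under the experimenter's control.

**Exercise**

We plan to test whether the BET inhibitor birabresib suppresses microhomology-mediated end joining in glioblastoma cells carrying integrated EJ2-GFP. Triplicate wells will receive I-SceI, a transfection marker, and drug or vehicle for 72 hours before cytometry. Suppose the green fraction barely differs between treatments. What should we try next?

**Solution**

The reporter sits inside treated cells, where the drug can influence it independently. Like ACAT's extra cholesterol, an extra source of GFP would make an impaired process look healthy. Birabresib does generate GFP here without nuclease, possibly by causing reporter breaks, although that explanation is untested. A flat result may therefore hide real inhibition.

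First repeat drug and vehicle with and without I-SceI at matched dose and time, as every drug and reporter requires. If background rises, supply the breaks yourself, using non-replicating plasmids cut in vitro. Pretreat for two hours, transfect cut and intact versions in parallel, and read at 24 hours. Calculate F as positive count times mean intensity, divided by that product for the transfection marker. Compare 100 × F(cut)/F(intact) between drug and vehicle.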